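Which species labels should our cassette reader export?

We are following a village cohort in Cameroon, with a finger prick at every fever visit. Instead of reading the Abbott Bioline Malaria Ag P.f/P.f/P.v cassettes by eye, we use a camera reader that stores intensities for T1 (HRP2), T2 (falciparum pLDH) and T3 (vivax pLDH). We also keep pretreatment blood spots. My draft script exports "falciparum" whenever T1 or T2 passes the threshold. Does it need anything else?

Best answer: Give T2 alone its own label, "malaria positive, species unresolved". That pattern appears to be the usual result for P. malariae and P. ovale, so even "probable falciparum" would mislead. Raising the threshold won't help, because malariae can produce a darker line than falciparum. Have the script count these visits as malaria but withhold them from falciparum totals until four-species PCR on the spots identifies them. Patients still need prompt treatment covering falciparum. Laboratories differ on this cross-reaction, so compare your exported patterns with the PCR species.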